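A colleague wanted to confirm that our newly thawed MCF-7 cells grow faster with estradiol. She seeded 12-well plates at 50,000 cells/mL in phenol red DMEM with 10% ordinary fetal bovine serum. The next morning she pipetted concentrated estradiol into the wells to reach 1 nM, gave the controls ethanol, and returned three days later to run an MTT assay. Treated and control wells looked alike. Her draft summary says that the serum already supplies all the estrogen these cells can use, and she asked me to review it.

Saturation is unlikely, because this medium holds only about 7 pM estradiol and phenol red contributes little. More probably, factors secreted by the cells built up and blunted their response. Repeat the assay at about 10,000 cells/mL. After overnight attachment, remove all the seeding medium and add fresh, warm medium already containing 1 nM estradiol or matched ethanol. Replace it completely every 24 hours, including in controls. Extra doses, higher doses and top-ups leave those factors in the well. The evidence covers few lines, so keep an unchanged plate for comparison.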